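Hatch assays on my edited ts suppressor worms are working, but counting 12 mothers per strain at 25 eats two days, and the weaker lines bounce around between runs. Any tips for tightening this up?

I'd switch from whole broods to a timed lay and tighten up the temperature, since half a degree can move a weak suppressor a long way.

1. Put a logger beside the plates. Keep all strains in one box on one shelf, away from the door, in shallow stacks with positions shuffled. Prewarm the plates and take out only a few at a time.

2. Standardize the mothers, because hatching often changes with age and time since the shift. Keep stocks unstarved at the permissive temperature for three generations, pick mid L4s by vulval shape, and shift them a fixed 20 to 24 hours before the lay.

3. Let single mothers lay for four to six hours at 25, then remove them. Expect roughly 20 to 40 eggs each. A small, thin, central lawn makes the eggs much easier to find.

4. Count just once, about 24 hours later, scoring unhatched eggs and larvae. Leave out unfertilized oocytes, which look brownish and soft, and check the plate edges. If you can't finish, a few hours at 4°C will hold the plates and slow the larvae.

5. Put your effort into the weak lines. Four mothers will do for clearly strong or dead strains, with eight to twelve for weak ones, on three separate days.

6. Include the unsuppressed ts parent, wild type and one intermediate suppressor every time, and code the plates. Calculate hatching per mother and compare strains within runs, since sibling eggs aren't independent replicates.

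Your existing counts may already identify the problem. If the weak lines rise and fall together, suspect temperature or timing. If mothers scatter widely within a run, suspect staging, though 30 eggs at 20% hatching will give anything from about 5 to 35% by chance.

For lines hatching at only a few percent, keep a 24 hour lay, or go slightly cooler. A real suppressor recreated in a clean background can barely rescue at the screening temperature if the original isolate had help from other variants. Step the parent down from 25 in half degrees until a few embryos hatch, then compare the weak lines with it there, alongside the original isolates if you have them. Fix that temperature before scoring the edits, and report the 25°C results too.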